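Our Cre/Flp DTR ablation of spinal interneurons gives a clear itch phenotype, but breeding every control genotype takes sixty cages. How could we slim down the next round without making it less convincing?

Keep two groups for the main experiment: triple-positive mice and pooled littermates missing one recombinase, all given DT. You don't need every genotype at full size if you show once that DTR expression requires both recombinases.

1. Cross Cre/Flp double heterozygotes to DTR homozygotes, if these are healthy. A quarter of the pups will be experimental and half will be single-recombinase controls. Check for germline recombination, especially when one parent carries both drivers.
2. Balance the control pool between Cre-only and Flp-only mice, and plot them with different symbols so any driver effect is visible.
3. Check about three of each after DT for neuron loss, and examine DRG and brainstem in triple-positives. Your existing tissue may cover this.
4. Test itch before and after DT, which shows whether the triple genotype alters behaviour by itself. Add one small vehicle-treated triple-positive cohort if you haven't already run one.
5. Use both sexes, score blind, and run itch, pain and motor tests in the same mice, mildest first.

Power it from your existing data. If twelve per group is enough, you need about fifty pups, or roughly four breeding trios and 15 to 20 cages overall. Genotyping before weaning and housing genotypes together saves the most space. If the pooled controls differ, expand only the suspect genotype.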